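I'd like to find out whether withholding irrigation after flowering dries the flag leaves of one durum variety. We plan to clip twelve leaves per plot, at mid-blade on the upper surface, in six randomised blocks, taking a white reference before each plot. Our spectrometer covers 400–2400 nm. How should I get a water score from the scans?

Lamp drift would be most people's concern, but your frequent references handle it. The other question is whether your score could reflect something besides water. That creates false contrasts when groups differ in the extra influence, as when land cover scores also record disagreement among maps, and species in badly mapped places seem to shun every habitat.

In wheat, the lower leaf face reflects more near-infrared and less near 1600 nm, probably through structure or composition, so indices contrasting those bands make it look wetter. To distort your comparison, however, faces would have to differ between scans. All of yours are of the upper surface.

Use the ordinary index, (R860 − R1600)/(R860 + R1600), where R is reflectance, since it detects water regime well on a single face. Average the twelve leaves in each plot, and compare treatments with block in the model.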